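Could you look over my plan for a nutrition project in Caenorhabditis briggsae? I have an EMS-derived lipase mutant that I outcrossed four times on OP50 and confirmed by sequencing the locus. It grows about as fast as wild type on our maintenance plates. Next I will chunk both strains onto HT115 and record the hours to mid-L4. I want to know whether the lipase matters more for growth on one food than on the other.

Add an independent lipase allele first, ideally a CRISPR deletion in your wild type. Sequencing one locus says nothing about other EMS lesions, and a lesion that is nearly silent on OP50 can be severe on HT115. The background copper-importer mutation in C. elegans RB2355 behaves this way. That is one stock in another species, so check your own directly.

1. Establish several homozygous outcrossed lines. Linked lesions often persist, with about an 80% chance at 5 cM after four outcrosses.
2. Start from bleached eggs. Chunking carries over OP50, and even 1% in the lawn can mask such a defect.
3. Time each line, the independent allele and wild type to mid-L4 on OP50 and pure HT115. Use three replicates of over 50 animals and allow at least five days.
4. Keep lines that match the independent allele on both foods.

If the alleles are comparable nulls and only yours slows down, suspect its background. If both slow down and restoring the lipase rescues them, you have a real dietary requirement for the gene.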